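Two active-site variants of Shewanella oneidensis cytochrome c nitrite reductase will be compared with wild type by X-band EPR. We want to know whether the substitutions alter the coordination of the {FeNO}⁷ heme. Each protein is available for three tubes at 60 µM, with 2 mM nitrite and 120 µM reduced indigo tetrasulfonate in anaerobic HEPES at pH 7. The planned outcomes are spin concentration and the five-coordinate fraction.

Occupancy must be maximized before comparison, because variants that shed NO use up the dye and remain partly empty. Thirty minutes into reduction, variant samples will get 1.8 mM diethylamine NONOate, whose NO reverses that loss and should double or triple the signal. They will then stand capped for an hour before anaerobic freezing, since formation can be slow, probably awaiting proximal ligand release. Wild type needs neither measure. Evidence for complete filling is limited, so we will count spins against Cu-EDTA. We will also simulate matched pre-donor spectra, as added NO could alter the five-coordinate fraction.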